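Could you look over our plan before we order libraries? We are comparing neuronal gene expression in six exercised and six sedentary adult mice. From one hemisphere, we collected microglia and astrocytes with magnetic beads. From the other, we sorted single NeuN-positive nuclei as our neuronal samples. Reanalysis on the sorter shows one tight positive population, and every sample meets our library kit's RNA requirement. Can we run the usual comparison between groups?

Yes, go ahead. Extra cleanup matters when neurons are collected as the flow-through after depletion with a non-neuronal antibody cocktail, because poorly labeled endothelial cells and oligodendrocytes pass through too. Laboratories see this to differing degrees, so anyone using that route should check cell markers first. You selected single nuclei for carrying NeuN, which excludes unlabeled material, and your reanalysis confirms the sort. You therefore need neither CD31 nor anti-O4 beads. Prepare all twelve libraries with the same kit, balance the groups across batches, and test differential expression with each mouse as one replicate.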